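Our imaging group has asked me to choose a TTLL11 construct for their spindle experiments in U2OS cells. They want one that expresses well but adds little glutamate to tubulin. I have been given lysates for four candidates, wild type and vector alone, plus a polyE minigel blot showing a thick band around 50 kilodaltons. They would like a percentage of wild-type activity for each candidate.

Before integrating that thick band, I need to know what it contains, since polyE isn't specific to tubulin. In HEK293T, TTLL11 modifies an unknown protein between α and β even when its microtubule binding is impaired. If U2OS behaves similarly, I could reject a useful construct as too active, and subtracting the vector lane wouldn't save me. That evidence is qualitative and comes from another cell line, so I must work out the pattern here.

I'll add I594W and catalytically dead E441G transfections, resolve the subunits at a load in the linear range, and overlay polyE with α and β antibodies. Simply counting one band down from α won't identify β. A band between them that survives in I594W but is missing with E441G would point to the same problem, and I'd record it separately.

If β carries the main tubulin signal in U2OS, I'll divide its polyE intensity by total tubulin to get R. For similarly expressed constructs, the percentage is 100 × (R_candidate − R_vector)/(R_wild-type − R_vector). I'd then confirm my choice with purified enzyme and microtubules.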